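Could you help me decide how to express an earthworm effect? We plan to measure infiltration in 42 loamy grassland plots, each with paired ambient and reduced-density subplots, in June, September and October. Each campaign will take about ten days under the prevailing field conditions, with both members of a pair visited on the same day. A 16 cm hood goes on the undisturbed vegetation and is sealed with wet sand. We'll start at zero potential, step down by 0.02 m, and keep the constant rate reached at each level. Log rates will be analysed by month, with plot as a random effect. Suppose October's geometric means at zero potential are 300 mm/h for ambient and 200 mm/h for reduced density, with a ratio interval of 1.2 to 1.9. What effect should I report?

Let's start with the scale. We analyse log rates, so the treatment difference back-transforms to a ratio of geometric means, here 300/200, or 1.5. Taking ambient as the reference gives 0.67, and inverting the limits gives 0.53 to 0.83.

Could ten days of changing weather have produced that ratio? Soil moisture and water temperature can shift infiltration considerably, but we measure both members of a pair on the same day, and shared proportional shifts cancel on the log scale. To explain the result, we would need a consistent 50% bias between neighbouring subplots, which weather is unlikely to supply. Moisture can still affect how much burrows matter, so we keep the claim specific to October.

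Next we consider what the hood measures. Water spreads sideways beneath a 16 cm source, so the steady rate includes capillary flow and exceeds the saturated conductivity. Both treatments share that geometry, and the comparison is sound provided we call it infiltration rate. At zero potential on an undisturbed surface, open burrows can conduct water, so we are capturing the pathway we care about.

We can therefore report the proportional effect: "In October, steady infiltration at zero potential was 1.5 times as high under ambient as under reduced earthworm density (interval 1.2 to 1.9; geometric means 300 and 200 mm/h)." Equivalently, reducing density lowered infiltration by 33%, with an interval of 17% to 47%. We should state the confidence level and describe this as the effect of reducing earthworms, since some remain in the treated subplots.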